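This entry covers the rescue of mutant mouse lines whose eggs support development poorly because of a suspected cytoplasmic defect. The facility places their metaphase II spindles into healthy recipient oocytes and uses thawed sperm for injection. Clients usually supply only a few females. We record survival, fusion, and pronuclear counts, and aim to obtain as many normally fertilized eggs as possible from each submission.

Most people would rebuild the egg, give it an hour to recover, and then inject. However, aspiration and fusion can trigger activation, even with HVJ-E, leaving some eggs in anaphase before they receive sperm. A newly fused membrane may also withstand injection poorly. The first two steps matter most.

1. Inject the recipient while it is still intact, avoiding its spindle. Sperm is then already present when manipulation begins.
2. Transfer it at once to 2.5 µM cytochalasin B for 5–10 minutes. Keep batches small, because sperm also starts activation and a delayed exchange is untested.
3. Extract the recipient spindle with a pipette of 15 µm inner diameter, so that its chromosomes are not inherited.
4. Collect the mutant spindle with a 12 µm pipette. In a 5:3:2 mixture of 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium, push out and swing off the cytoplasm on each side without breaking the membrane. This limits mitochondrial carryover.
5. Immediately give half the karyoplast 40–60 seconds in HVJ-E. Place it under the zona and press it to the membrane for 3–5 minutes to encourage prompt fusion.
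6. Wash thoroughly and culture. Leftover cytochalasin can block the second polar body, which is also why the dose is low.
7. Divide the number of zygotes with two pronuclei and a second polar body by the number reconstructed. Aim for a value near that of injection-only controls, which reveal problems with the sperm or injection technique.

This order has not helped in every laboratory, and younger, less easily activated oocytes may gain less. Before using a client's animals, try both orders side by side on about 80 wild-type oocytes each, matched for time after hCG. Stain a few transfer-first eggs for tubulin and DNA just before injection to see whether they have left metaphase.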